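Dear student,

A faint red halo sometimes surrounds the root cells that express an mCherry reporter. It looks like weak gene activity, but comes from protein that has wandered in from next door. Botanists test it by swapping in a different reporter. I mention it because any durable label can shine where the thing it represents is missing, and changing the label helps to expose this.

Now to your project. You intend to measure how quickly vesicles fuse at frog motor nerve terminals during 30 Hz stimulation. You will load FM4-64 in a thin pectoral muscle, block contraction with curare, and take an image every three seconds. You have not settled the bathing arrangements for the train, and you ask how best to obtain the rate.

You will be reading red fluorescence as vesicles still awaiting fusion. Your halo would be dye in membrane that has already fused, perhaps held in the narrow cleft and then retrieved. That would make the terminal seem slower than it is. Botanists can distinguish wandering protein by its position within the cell, but retained dye returns to the very vesicle clusters you measure, so inspection will not help.

Your curve will follow exocytosis only if FM4-64 leaves before the membrane is recovered, and brisk perfusion is no guarantee. I cannot promise that this affects frog terminals, since findings elsewhere are mixed, so please test it. Flow a β-cyclodextrin scavenger, Advasep-7 or Captisol, at about 1 mM from the wash to the end of stimulation. Then make your own reporter swap, using FM2-10 with the same scavenger. It dissociates far faster, so if it also destains faster, improve clearance before quoting a rate.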